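A quick look at currents from frog oocytes given equal RNA for two potassium channel subunits, human β2 and mouse β3a, suggests that β3a is inactive. In fact it works well alone, and loses out to β2 for unknown reasons. Where components compete, what was supplied is an unreliable guide to what ends up contributing.

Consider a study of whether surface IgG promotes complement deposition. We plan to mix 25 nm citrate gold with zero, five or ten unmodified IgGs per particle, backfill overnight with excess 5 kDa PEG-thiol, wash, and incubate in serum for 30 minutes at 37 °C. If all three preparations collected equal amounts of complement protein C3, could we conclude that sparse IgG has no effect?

These doses are defined by input, although a second component draws on the same surface. Like β3a, the IgG may contribute far less than its dose implies, with thiol as the dominant partner. All three preparations could be essentially PEG-only gold, whose equal readings would say nothing about antibody. The cases share a logic, with no common mechanism implied, and their remedies differ: the channel experiment calls for adjusted ratios, and this one for different attachment chemistry.

Antibody that is only adsorbed can be undetectable after overnight backfilling and washing, even if it went on first with room to spare. Thiol probably displaces it. This is not a universal finding, so strip the washed particles with DTT and hot SDS, and quantify IgG on a gel before interpreting the result. If it is missing, repeat with IgG reacted overnight at 4 °C with 2.5 equivalents of orthopyridyl disulfide-PEG-succinimidyl valerate. Plan on keeping about half, and plot C3 against measured antibodies per particle.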